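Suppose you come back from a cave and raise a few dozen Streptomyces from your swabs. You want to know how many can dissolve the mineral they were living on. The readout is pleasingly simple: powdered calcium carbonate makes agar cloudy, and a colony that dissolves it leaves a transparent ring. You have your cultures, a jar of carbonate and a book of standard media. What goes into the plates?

Most of you would include glucose, since sugar yields acid. On dilute nutrient agar, that helps. On minimal medium, however, glucose can suppress clearing, and putting it in every plate may hide most of your dissolvers. So make your main plate minimal agar with 2 g/l calcium carbonate and no added sugar. Pair it with an identical plate containing 5 g/l glucose, spot every strain on both, and allow four weeks at 28°C. Count a ring on either. The evidence here is limited, so let that pair tell you how your own strains respond.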